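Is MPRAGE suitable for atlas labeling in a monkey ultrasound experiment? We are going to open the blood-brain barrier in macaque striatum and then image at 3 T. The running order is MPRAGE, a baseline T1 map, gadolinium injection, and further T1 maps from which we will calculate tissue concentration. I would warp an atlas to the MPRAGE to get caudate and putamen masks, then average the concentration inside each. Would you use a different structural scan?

An MPRAGE image comes from an inversion pulse followed by a rapid gradient echo readout. Gray and white matter recover at different rates, which produces the anatomical contrast that an atlas registration uses.

The sequence can fall short when people use it after gadolinium to find ultrasound openings in macaque deep gray matter. Leakage can be difficult to pick out there while appearing as distinct foci on the turbo spin echo sequence T1-SPACE. Experience differs from lab to lab, so anyone outlining enhancement should try both on their own scanner before changing over.

Your MPRAGE comes before the injection and only supplies anatomical labels. It contains no gadolinium enhancement to overlook, and it remains the right scan for that job. Your leakage measurement comes from T1 mapping, which is an appropriate way to estimate concentration. A single SPACE image would not provide that number.

Keep the protocol you have. Warp the atlas to the MPRAGE, inspect the alignment with the T1 maps, and take your regional averages.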